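Expansion microscopy is meant to reveal fine structure by embedding tissue in gel, digesting it and swelling it. I read that insect brain sections can be brightened by repeating the antibody staining after digestion. Possibly some targets become accessible, or the new antibodies catch remnants of the earlier ones.

I also read that spiders yield thousands of coding sequences from RNA after years in 95% ethanol on a shelf. Water removal probably slows degradation, and overlapping scraps can be assembled. Both methods get by on damaged material, though neither promises success with every specimen.

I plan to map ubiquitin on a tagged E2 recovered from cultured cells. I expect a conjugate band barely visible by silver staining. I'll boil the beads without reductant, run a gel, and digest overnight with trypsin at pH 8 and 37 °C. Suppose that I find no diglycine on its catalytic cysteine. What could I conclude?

I'd be judging a signal's durability from a weak sample with no known positive. Detection depends on how much is left, so a treatment may hide a weak signal and spare a strong one. My modified peptide answers to those antibody targets and RNA scraps. Declaring thioesters undetectable would throw away a workable method, yet my faint band couldn't establish absence either.

Abundant cysteine-linked and serine-linked diglycine can both survive this very workflow. I'll test mine with purified, charged E2 and its active-site serine mutant, avoiding thiols and iodoacetamide. If they fail, I'll troubleshoot the preparation. If they work, my cellular site could still be succumbing to heat or alkali. I'll denature that sample in SDS at room temperature and consider Arg-C Ultra with Lys-C for 3 hours at pH 5 and 37 °C. Diglycine recovery that way is untested, so I'll first compare both digests on the standards.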